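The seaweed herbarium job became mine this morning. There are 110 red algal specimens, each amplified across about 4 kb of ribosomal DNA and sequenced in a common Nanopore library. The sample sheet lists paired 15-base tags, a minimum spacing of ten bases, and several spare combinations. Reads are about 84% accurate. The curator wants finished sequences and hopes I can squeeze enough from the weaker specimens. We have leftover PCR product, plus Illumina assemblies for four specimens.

These molecules all went through the same flow cell, and their only link to a specimen is two short tags read with about one error in six bases. Some tags will be far worse than average. Indels can make one resemble another, and a tolerant search may find a supposed tag in adjacent sequence. A spacing of ten therefore does not make four edits safe. Nor can I count on the majority of reads to overrule intruders, since mixed bins can push finished error into the percent range, around ten times what I should achieve.

My main decision, then, is to keep assignment tight and use the leftover product for depth.

First I will demand both tags, each within two edits, keeping the primer allowance as a separate setting. Next I will filter for length and quality and tally the survivors. Thirty is my floor. Specimens beneath it can be tried at three edits, but after that they need another run, loaded to leave 100 or more apiece.

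Then I will cluster every bin and identify its contents. Another alga from the sample sheet would point to crossover. Organisms growing on the fronds could have been amplified with the correct tags, so I must screen those out separately. After that I can draft and polish.

The two-edit rule comes from limited evidence, and my pipeline may behave differently. I will demultiplex at several tolerances and stay below the one where the spare combinations or wrong taxa suddenly take a larger share. Against the Illumina assemblies, scored with and without indels, I hope for about 0.1–0.2% error. For those with plenty of reads, I will also rebuild from repeated random draws of 10, 30, 100 and 300. If accuracy is still improving at my target, the target goes up.

Should tight matching prove too wasteful, I will order more widely separated tags of 20–30 bases for the next batch.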